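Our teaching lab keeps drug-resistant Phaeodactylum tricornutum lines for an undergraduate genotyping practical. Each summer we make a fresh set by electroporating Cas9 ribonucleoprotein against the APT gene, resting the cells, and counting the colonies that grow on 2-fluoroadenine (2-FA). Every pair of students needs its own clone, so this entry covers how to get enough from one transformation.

1. Pour half-salinity L1 agar containing 10 µM 2-FA and 5 µg/ml adenine. The drug alone recovers substantially fewer knockouts.
2. Keep the adenine even though it harms wild-type cells and knockouts lack its salvage enzyme. Neither fact predicts how freshly edited cells recover.
3. Plate a guide-free control alongside. It should stay clear, because selection remains effective.
4. On your first run, divide the cells between supplemented and unsupplemented 2-FA plates, and compare confirmed knockouts per cell plated. Evidence for the size of the benefit is limited.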